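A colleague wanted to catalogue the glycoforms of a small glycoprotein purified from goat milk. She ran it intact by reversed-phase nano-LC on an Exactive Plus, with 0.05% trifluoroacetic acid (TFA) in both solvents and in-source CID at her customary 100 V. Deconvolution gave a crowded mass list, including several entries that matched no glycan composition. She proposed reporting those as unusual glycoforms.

The unmatched masses should first be checked for TFA adducts, which split each glycoform's signal. Look above each assigned peak at m/z offsets of n × 113.993/z, where n is 1 to 3 and z is the charge.

Her source setting is no guarantee. On this instrument, maximum in-source CID can leave adducts untouched, at around a third of the unadducted signal. She should rerun with All Ion Fragmentation (AIF) at its minimum, 10 eV. This activates ions in the nitrogen-filled collision cell and can cut adducts roughly tenfold. The two settings do not share a scale.

If she can spare some separation, she should also replace all the TFA with 0.05% difluoroacetic acid, whose adducts add 96.002 Da each. That combination should leave almost none, whereas halving or blending TFA will not clear them.

Evidence across proteins is thin, so she should compare adducted-to-unadducted ratios in triplicate with AIF on and off, watching for increased sialic acid loss (291.095 Da). The surviving masses support only proposed compositions.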